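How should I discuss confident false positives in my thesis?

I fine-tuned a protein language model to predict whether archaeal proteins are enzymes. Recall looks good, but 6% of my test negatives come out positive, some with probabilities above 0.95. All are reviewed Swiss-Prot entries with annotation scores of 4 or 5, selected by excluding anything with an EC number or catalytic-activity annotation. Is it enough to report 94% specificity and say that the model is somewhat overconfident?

Your negatives were selected by exclusion, so nothing in your query required evidence of a noncatalytic function. The annotation score doesn't supply that evidence either, as it measures quantity. Plausibly one in ten or so shows signs of catalysis elsewhere in its record. The basis for that ballpark is thin and it may not transfer to archaea, so count them yourself:

1. Download up-to-date records for the whole negative set, including those predicted negative. Keep protein names, families, EC and reaction annotations, catalytic GO terms, qualifiers and cautions. Where an accession is obsolete, try an exact sequence match against archived entries.

2. Write an ordered set of rules and run it without the prediction column. Catch pseudoenzymes, inhibitors and noncatalytic subunits before matching names, since a "kinase regulatory subunit" need not catalyze anything.

3. Label proteins "enzyme" for an explicit EC, reaction or catalytic GO annotation, and "likely enzyme" for name, family or tentative support. Reserve "nonenzyme" for an established noncatalytic role with nothing suggesting catalysis. Use "uncertain" when evidence is lacking or disagrees. Spot-check all four labels and adjust the rules.

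4. Rejoin the test predictions and show the number of proteins, mean probability and proportion called positive under each label.

5. Present the 6% as the positive-call rate among proteins lacking enzyme annotation. Alongside it, show the rate on supported nonenzymes alone and pooled with the uncertain ones, as the former may flatter you.

The table from step 4 should drive your discussion. If the enzyme and likely enzyme rows are flagged disproportionately, mislabeling probably explains part of the 6%. Hits on supported nonenzymes are probably real mistakes. A probability of 0.95 can occur in either case, so it doesn't establish overconfidence by itself.

I would also avoid claiming that you have confirmed any new enzymes. Families and GO terms are often assigned by homology, and your model may be following the same misleading resemblance.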